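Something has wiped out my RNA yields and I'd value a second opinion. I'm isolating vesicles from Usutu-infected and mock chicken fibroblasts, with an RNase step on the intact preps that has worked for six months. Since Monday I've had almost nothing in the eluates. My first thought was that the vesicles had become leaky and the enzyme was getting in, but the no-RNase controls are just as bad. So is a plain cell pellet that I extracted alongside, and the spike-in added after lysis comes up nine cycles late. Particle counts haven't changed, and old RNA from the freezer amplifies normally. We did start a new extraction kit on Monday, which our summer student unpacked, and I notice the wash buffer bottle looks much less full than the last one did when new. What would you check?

My best bet is that the ethanol was never added to the new wash buffer. Many kits supply it as a concentrate, which would explain the low level, and without ethanol the wash strips RNA off the column. A spike-in nine cycles late means roughly a 500-fold loss after lysis. Together with the failed cell pellet and normal freezer RNA, that points to the extraction and clears your vesicles, RNase step and qPCR.

I'd check these in order:

- Ask the student what went into each bottle, and look at the tick box on the lid. If ethanol was missed, use a fresh concentrate with the stated volume of 96 to 100% ethanol. The label amount will be wrong for a partly used bottle.
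- Check whether the wrong ethanol was used, such as 70%, or too little. If there is any doubt, replace the buffer.
- Confirm that the alcohol for the binding step is correct and still being added to the lysate, and that the new kit has the same protocol.
- If all that is right, suspect faulty columns or buffers, and ask the supplier for another lot.

The quickest test is to split one spiked cell lysate across two new columns, washing one with the suspect buffer and the other with old or freshly made buffer. Run the same amount of spike-in directly in the RT-qPCR as a reference. If the good wash recovers those nine cycles or so, you have your answer. If both fail, repeat with fresh binding alcohol and an old or borrowed kit, or use TRIzol with glycogen carrier to keep working.

Hold remaining preps in lysis buffer at -80°C until the test passes. This week's RNA probably went out with the washes, so those samples will need repeating unless you kept the flow-through, and I wouldn't use the weak eluates for quantification. Have whoever adds the ethanol date and initial the lid in future.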